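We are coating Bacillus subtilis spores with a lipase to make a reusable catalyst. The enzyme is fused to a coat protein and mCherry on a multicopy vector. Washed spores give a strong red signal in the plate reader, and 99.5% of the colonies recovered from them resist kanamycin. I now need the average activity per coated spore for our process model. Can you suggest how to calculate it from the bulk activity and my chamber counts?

Most people would multiply the spore count by 0.995 and divide the activity by that. This could considerably understate the activity of each coated spore. A plasmid strain can produce many unlabeled spores that still carry the resistance gene, since carrying DNA does not ensure that the mother cell makes and attaches the protein. A plate reader averages bright and dark spores together.

Measure the denominator instead. Mark a few hundred spores in brightfield, switch to the red channel, and count those brighter than untagged controls. With n scored, the labeled share is p = positives / n, and its standard error is sqrt(p(1 − p)/n). Divide the background-corrected activity by p times the total spore count. This assumes that red signal tracks the attached enzyme.

If your process needs consistent coverage, move the fusion into the chromosome as one copy at amyE. That generally trades brightness for labeling above about 90%. The evidence comes from exosporium proteins in one species, so check both versions of your coat fusion across independent batches.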